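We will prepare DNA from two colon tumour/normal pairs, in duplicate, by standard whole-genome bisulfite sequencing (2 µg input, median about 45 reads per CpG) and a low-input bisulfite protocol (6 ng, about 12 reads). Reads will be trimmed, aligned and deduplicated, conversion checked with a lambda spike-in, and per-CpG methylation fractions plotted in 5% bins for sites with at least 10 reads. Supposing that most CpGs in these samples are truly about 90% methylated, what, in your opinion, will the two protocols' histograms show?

The obvious expectation is that both histograms will peak near 90%, since the protocols measure the same DNA.

However, each read scores a CpG as either methylated or not, so depth limits the fractions a site can show. With 12 reads and true methylation of 90%, roughly 28% of sites will read 100%, 38% will read 92%, 23% will read 83% and 11% will read lower. A value from 95% to just under 100% requires at least 20 reads. With 45 reads, the standard deviation falls from about nine percentage points to 4.5, and only about 1% of sites read fully methylated. The ten-read filter does not remove this difference, and duplicates will reproduce it.

The shapes will therefore differ even if both protocols are unbiased. The standard libraries will give a fairly smooth peak near 90%, while the low-input libraries will give a broader, jagged distribution with a spike at 100%. Both means should stay near 90%. Downsample the standard data to matching per-site depths before attributing any difference to chemistry.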